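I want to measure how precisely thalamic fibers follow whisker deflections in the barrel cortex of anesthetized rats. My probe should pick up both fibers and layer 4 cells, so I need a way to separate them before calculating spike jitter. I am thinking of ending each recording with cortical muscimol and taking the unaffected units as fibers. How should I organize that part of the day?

I shouldn't make "unaffected" the requirement. In anesthetized mouse visual cortex, a large dose removes roughly four fifths of thalamic axons' average firing, though results differ among labs. For rat barrel cortex, that is a risk I need to check, and I can't borrow the number.

I'll shortlist clean units with a slow, widespread second peak, checking whether that shape holds up here too. After baseline and vehicle recordings, I'll start with 100 nL of 2.5 mM muscimol, wait about 5 minutes and repeat if the local cells still fire.

Any shortlisted unit that keeps spiking among nearly silent cells stays on my list, however much it slows. If both kinds stop or both persist, I'll revisit dose and spread.

I also need access to the ventral posteromedial nucleus, because muscimol won't settle individual identities. With the cortex still suppressed, I'll try 100 nL of 100 µM tetrodotoxin there and verify placement. I'll calculate jitter from the pre-drug spikes of candidates that this nearly silences.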